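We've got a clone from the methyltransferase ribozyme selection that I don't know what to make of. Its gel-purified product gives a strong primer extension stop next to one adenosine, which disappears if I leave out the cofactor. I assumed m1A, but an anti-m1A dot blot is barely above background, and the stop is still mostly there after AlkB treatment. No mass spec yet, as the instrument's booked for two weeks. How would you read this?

You probably have a real modification, but I wouldn't call it m1A yet, or rule it out. AlkB can struggle with folded RNA, and a dot blot can miss one site in a long transcript. Unless both worked on a comparable m1A control, poorly detected m1A is still my narrow favourite. Partial rearrangement to m6A during purification could weaken the blot further, though m6A wouldn't cause the stop.

If those controls did work, I'd favour another methylation site. A 2'-O-methyl fits both negatives, particularly if you extend at low dNTP concentrations. A stop that persists at high dNTPs points more towards another base position, such as N3, or a larger piece of the cofactor becoming attached. Cofactor-dependent cleavage is only worth pursuing if your gel couldn't separate that product from full-length RNA.

The quickest test is to repeat the extension at about 4 µM, 40 µM and 1 mM dNTPs, beside a sequencing ladder to confirm the nucleotide. A ribose methyl stop should fade as dNTPs rise. In parallel, heat an aliquot in carbonate buffer at about pH 10 and 60 °C for an hour, without magnesium, then extend again. This converts much of any m1A to m6A, so increased readthrough supports m1A. Use a nearby primer and treat unmodified RNA alongside, since some will fragment. A gap in a partial alkaline hydrolysis ladder of end-labelled product would independently support 2'-O modification.

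I'd also repeat AlkB on heated, snap-cooled RNA with fresh iron(II), 2-oxoglutarate and ascorbate, including an m1A oligo as a control. If the stop now disappears, folding or enzyme activity was the problem.

Meanwhile, freeze 100 to 200 pmol each of product and no-cofactor control, plus some reaction that has never seen a gel. Ask for nucleoside LC-MS/MS against m1A, m6A and 2'-O-methyladenosine standards, since intact mass can't separate these isomers. If nothing matches, an RNase T1 digest should reveal the size of the adduct. Peaks at +32 and +4 Da beside +14 would suggest N3 methylation, since that adduct can partly ring-open and deformylate during gel purification.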